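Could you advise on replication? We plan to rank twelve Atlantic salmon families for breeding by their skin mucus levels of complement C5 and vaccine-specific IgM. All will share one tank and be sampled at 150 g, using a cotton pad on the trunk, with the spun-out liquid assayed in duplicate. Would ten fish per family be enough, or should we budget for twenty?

Before counting fish, consider that everything you measure must first escape from a mass of fibres. Large surfaces offer countless weak contacts, which together can hold a dilute substance firmly. Chemists meet this when beads carrying DNA designed to capture lead also retain other metals in dilute buffer, regardless of the DNA's sequence.

Your pad is the extra binding surface, and because you assay what comes off it, expect low readings. A constant proportional loss could leave the ranking intact, but weak families may sink below detection and become indistinguishable. More fish won't restore the missing protein.

Cotton reduces both of your targets in salmon mucus, probably by binding them. Medical wipes preserve specific IgM at the expense of C5, and gauze does the converse, though brands may differ. So first scrape about twenty spare fish. From each, spin 300 µL through a filter tube holding each candidate, and another 300 µL through one holding nothing. Assay matched aliquots on one plate, and calculate recovery against the absorbent-free tube. Pick a material separately for each protein, then use the variation among fish sampled with those materials to set your numbers.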